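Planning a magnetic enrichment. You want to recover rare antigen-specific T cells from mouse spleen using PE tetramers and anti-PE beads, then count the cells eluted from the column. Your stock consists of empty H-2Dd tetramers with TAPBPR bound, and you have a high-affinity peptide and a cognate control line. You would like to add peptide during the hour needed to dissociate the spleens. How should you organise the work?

Start the day before. After one hour, TAPBPR remains on these tetramers despite exhaustive washing, and half-maximal staining takes about two and a half times as much reagent as after overnight loading.

Incubate overnight at 4 °C with a tenfold molar excess of peptide. Block with a tenfold molar excess of biotin for one hour at room temperature, then wash with 1,000 volumes of PBS on a 100 kDa filter. Confirm loss of the TAPBPR band by SDS-PAGE beside a no-peptide control. If it persists, check the washing and peptide binding.

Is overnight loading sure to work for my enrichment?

No. It allows chaperone removal and improves staining, but that rests on one peptide, and the effect on column recovery isn't established. The gel also shows loading only indirectly. Titrate on your control line beside refolded and irrelevant-peptide tetramers, and check that the column recovers those cells.

Test for continued peptide exchange before combining specificities. For this single reagent, load overnight and harvest the spleens once the gel and staining are satisfactory.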